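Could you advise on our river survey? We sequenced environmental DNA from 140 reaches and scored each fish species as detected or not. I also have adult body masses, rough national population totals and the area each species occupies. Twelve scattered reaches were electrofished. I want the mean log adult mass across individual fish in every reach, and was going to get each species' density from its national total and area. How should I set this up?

Give every detected species the same weight: sum their log masses and divide by the number of species. National total divided by area says little about numbers in one reach, and can let a locally scarce fish dominate your answer. Leaving abundance out biases the mean only insofar as local abundance covaries with mass.

Support for this comes mainly from birds, so check your electrofished reaches. Correlate log count with log mass within each, then compare both weightings against the count-weighted means. Use the densities only if they predict better.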